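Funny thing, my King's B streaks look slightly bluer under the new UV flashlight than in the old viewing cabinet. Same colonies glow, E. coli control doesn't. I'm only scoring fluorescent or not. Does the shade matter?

No, the shade doesn't matter for a yes or no score. The same colonies glow under both lamps and your E. coli control doesn't, so the test is working.

The difference most likely comes from the lamp. UV flashlights often leak some visible violet light, and cabinets usually have filters that remove much of it, so the same pigment can look a little bluer. Keep scoring against the control, and just note which lamp you used.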